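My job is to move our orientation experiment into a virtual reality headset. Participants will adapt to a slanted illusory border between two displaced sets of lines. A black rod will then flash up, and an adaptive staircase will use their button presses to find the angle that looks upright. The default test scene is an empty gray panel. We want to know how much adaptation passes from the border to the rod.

I should put the rod on a panel ruled like the adaptor, and keep the empty panel for comparison. A headset and a staircase change how I collect judgments, but the participant would still be adapting among lines and testing without them. That change weakens the tilt aftereffect, and giving the empty panel the right mean luminance will not restore it. The staircase could settle neatly near baseline while missing transfer.

For the new texture I will reuse the inducers' orientation, width, spacing and luminance, with the displacement set to zero so that the border vanishes. The unbroken lines will fall halfway between the adapting lines, and the rod will be rendered over them. This should raise transfer, although to nowhere near the effect of adapting to a real rod.

Each participant needs four staircase estimates, one adapted and one unadapted for each panel. I will counterbalance the blocks, subtract each panel's own baseline from its adapted estimate, and report both shifts with their within-person difference.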